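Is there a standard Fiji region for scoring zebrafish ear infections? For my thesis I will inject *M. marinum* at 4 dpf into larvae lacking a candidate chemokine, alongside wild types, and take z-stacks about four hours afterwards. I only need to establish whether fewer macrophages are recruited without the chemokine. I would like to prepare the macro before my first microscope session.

Hold off on the macro until you have seen infected and mock-injected wild types, imaged with ample tissue around the ear. The tempting selection is the otic vesicle, but at 4 dpf macrophages assemble around it during the first five hours. Your macro would skip those cells, and a responding larva could look unresponsive.

If plenty of recruits are outside, try a second selection forming a band around the vesicle, reaching as far as infected fish show more cells than mocks. Have the macro report the interior, the band and their sum. Save those settings before opening the mutant files, and compare each genotype with its own mocks to account for residents and the injection wound. The sum hasn't been validated, so make sure different band widths lead to the same answer.

At 3 dpf, counting within the outline four hours after injection works and can expose a recruitment defect. Since your question doesn't depend on the older age, I would inject a day earlier and use that outline.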